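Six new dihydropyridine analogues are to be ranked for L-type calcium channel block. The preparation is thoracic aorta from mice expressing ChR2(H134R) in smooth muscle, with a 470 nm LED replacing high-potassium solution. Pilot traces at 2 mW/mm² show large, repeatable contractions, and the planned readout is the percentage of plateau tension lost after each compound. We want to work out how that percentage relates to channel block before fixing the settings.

Start with the sources of calcium. Dim light depolarizes the muscle and opens L-type channels. Brighter light apparently admits enough calcium through ChR2 itself to contract the muscle without them. This second route is inferred from pharmacology, so its contribution must be checked in your tissue.

Both routes feed the same saturable contractile machinery. Describe tension at intensity I by

T = Tmax/[1 + (EL50/I)^s],

where EL50 is the half-maximal intensity and s is the slope. Removing the L-type route raises EL50 roughly tenfold in aorta but hardly lowers Tmax. The greatest inhibition a pure L-type blocker can produce is

B = 1 − T(blocked)/T(control).

If the curves share a maximum and slope, with midpoints Ec and Eb, then

B = 1 − [1 + (Ec/I)^s]/[1 + (Eb/I)^s].

As I grows, both brackets approach one and B approaches zero. At the pilot setting, even perfect block should leave most of the contraction. The intensity must therefore be chosen from B, as follows.

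1. Measure irradiance at the ring, using neutral density filters if needed for stable dim output.
2. Record plateaus from 0.01 to 7 mW/mm², sampling closely below 0.2. Allow about seven minutes of continuous light each, since the slow time constant is about two minutes.
3. Repeat in 1 µM nifedipine, verifying that it nearly eliminates KCl contraction.
4. Fit the curves separately and calculate B. The highest intensity with B of at least 0.95 is your ceiling.
5. Work below it, even if force is only a third of maximum. ChR2 also conducts protons and can alkalinize cells, so exceed 0.1 mW/mm² only after verifying stable intracellular pH.
6. Test the analogues on fresh rings alongside nifedipine, dimming further if substantial contraction survives that control.

Check each analogue's stability in blue light, and confirm hits with calcium current recordings, because other targets can also reduce tension. Determine B again for each vessel type, mouse line, and rig.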